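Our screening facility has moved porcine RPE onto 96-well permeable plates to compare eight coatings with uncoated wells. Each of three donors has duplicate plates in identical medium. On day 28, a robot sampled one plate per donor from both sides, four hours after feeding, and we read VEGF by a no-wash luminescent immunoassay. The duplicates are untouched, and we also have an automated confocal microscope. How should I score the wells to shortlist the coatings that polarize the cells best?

Score the duplicate plates by imaging. Smaller wells and a different detector leave the sampling problem intact: over four hours, polarized RPE on a coating can yield level or apically skewed VEGF. A shortlist based on those readings could promote uncoated wells and lose good candidates.

Record resistance, fix in 4% paraformaldehyde for 30 minutes, and stain nuclei and the basolateral protein BEST1. Use companion wells for ZO-1 and actin. Before automating, verify that confocal side views at about 63× resolve both cell surfaces through the pigment. If they do not, use 10 µm frozen cross-sections.

Have the software divide summed BEST1 fluorescence by signal area for each surface, then report basolateral over apical. Scores exceeding one indicate proper orientation. Shortlist by the mean across donors, and regard coatings within donor variation as tied. Separate those by resistance, morphology and culture success, and require intact junctions and actin rings.

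Keep VEGF as a secondary readout. A volume-corrected, 24-hour collection is preferable, although it is not known to eliminate coating effects.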